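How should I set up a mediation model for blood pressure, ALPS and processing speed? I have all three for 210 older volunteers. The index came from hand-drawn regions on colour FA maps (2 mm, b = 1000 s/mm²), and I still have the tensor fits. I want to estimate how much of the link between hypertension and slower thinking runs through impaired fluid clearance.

Remeasure your mediator first. Even convincingly blue or green voxels with unremarkable FA can contain left–right axons, which push ALPS upward. If hypertension damages those axons and that damage slows thinking, you could find mediation with no change in clearance.

From your tensors, map the second eigenvalue divided by the third. Blank the colour FA image wherever λ2/λ3 tops 1.8, having checked in a few scans that this empirical limit removes known crossings but keeps coherent tracts. A rater who cannot see the clinical data should then place 2 × 2 regions in both bands, bilaterally, beside the ventricle bodies. Shift any region that includes a blank voxel or lesion, and recompute the index.

Now regress ALPS on blood pressure, and speed on both, including your confounders in each model. Multiply the pressure-to-ALPS and ALPS-to-speed coefficients and bootstrap the product. Report it for the old and new indices.

A weaker indirect effect suggests that tract anatomy contributed, although blanking can also discard perivascular signal. Even a surviving effect would not establish impaired clearance.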